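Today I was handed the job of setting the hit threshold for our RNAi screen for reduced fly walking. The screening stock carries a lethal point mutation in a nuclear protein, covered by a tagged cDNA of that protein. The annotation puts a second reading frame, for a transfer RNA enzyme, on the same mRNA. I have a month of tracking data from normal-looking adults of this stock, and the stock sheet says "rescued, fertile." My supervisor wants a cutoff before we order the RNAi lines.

A cutoff will only be useful if the starting flies walk normally, and I have no evidence of that yet. The mutation sits in a message that makes two proteins, while the cDNA replaces one. If the message is less stable or poorly translated, the enzyme could be scarce despite its intact reading frame. Fertile flies could still be slow, leaving less room to detect further impairment. I know of little evidence on how often this happens, so I need to test our allele.

1. I will start a replacement stock now, since that matters most and takes longest. It will carry both coding sequences in their native arrangement, under the promoter that already rescues.
2. I will blot for the enzyme in wild type, uncovered mutants, the current stock and the replacement, using independent collections from before the lethal stage. Each band gets divided by its loading control and then by the wild-type ratio. If only the replacement corrects a low value, the allele affects both products.
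3. I will score every newly emerged fly for deformities and any known signs of enzyme loss. Our existing records include only normal-looking adults, so they could conceal a poor rescue.
4. I will track both stocks beside background-matched wild type in the same sessions.
5. I will compare zero, one and two copies of the new transgene in wild type, with controls for the insertion site, in case extra protein changes walking.
6. I will then calculate the threshold from control RNAi crosses in the validated stock. My provisional rule will be the average of the vial means minus three standard deviations of those means, with every hit retested.

If the enzyme and walking both prove normal in the current stock, we can keep it. Until then, I will tell my supervisor that the existing recordings cannot define healthy performance.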